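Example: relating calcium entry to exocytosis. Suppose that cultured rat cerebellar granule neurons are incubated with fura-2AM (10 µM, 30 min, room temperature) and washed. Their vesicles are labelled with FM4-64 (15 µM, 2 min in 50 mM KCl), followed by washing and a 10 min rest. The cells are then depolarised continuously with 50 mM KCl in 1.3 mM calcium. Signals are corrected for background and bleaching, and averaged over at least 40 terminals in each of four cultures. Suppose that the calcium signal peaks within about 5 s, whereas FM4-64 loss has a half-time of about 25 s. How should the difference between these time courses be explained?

I'll follow each signal from its source. Calcium enters, binds fura-2 and is buffered or pumped away, so that trace reports the concentration at each moment. FM4-64 leaves only when a labelled vesicle fuses, so its loss accumulates over the whole stimulus.

Could dye linger after fusion? It must leave the membrane and wash away, and some may be retrieved. That typically takes a few seconds, whereas it would need tens of seconds to explain this half-time. It probably adds only modest smoothing.

Could fura-2 buffer calcium enough to slow release? It may do so somewhat, but sustained depolarisation keeps supplying calcium, and destaining over tens of seconds is ordinary without the indicator.

I would explain the difference as a fast trigger driving gradual depletion of a vesicle pool. Calcium rises quickly, readily releasable vesicles fuse first, and the remaining labelled vesicles must be recruited and primed while calcium stays elevated. If roughly exponential, a 25 s half-time means that about 3% of the remaining releasable dye leaves each second. It does not imply a 20 s delay between calcium entry and fusion. To relate the two, I would compare calcium with the rate of FM4-64 loss, which should be greatest early, near the calcium peak.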